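A single yes-or-no box records previous fractures in the Canadian FRAX risk calculator. People with several old breaks thus share a category with people who have had one, and their ten-year risk of another is underestimated.

Arabidopsis given extra copies of its thiamin genes can show normal total transcript despite abundant thiamin. The native copies are probably turned down, offsetting the added ones. In both cases, one figure covers unlike members and conceals the one that matters.

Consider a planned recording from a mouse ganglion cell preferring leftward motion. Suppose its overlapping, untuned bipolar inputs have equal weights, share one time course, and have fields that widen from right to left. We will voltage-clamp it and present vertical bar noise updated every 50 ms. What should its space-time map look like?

The bipolar inputs correspond to the patients or gene copies, and the current to the shared figure. Nothing need cancel here, as it probably does in the plant. Each bar simply recruits narrow and wide fields together. Models predict an ordinary, untilted map, easily misread as showing that excitation supplies no selectivity.

Yet gradients in size, orientation or surround can nearly match a kinetic gradient in effect. Since no FRAX-style multiplier can restore them, start by mapping inputs individually. Image glutamate in small regions during bar noise, taking kinetics from each field's center and width at half maximum from its peak response. Here, fields should enlarge leftward, with matching flash kinetics but progressively longer motion responses.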